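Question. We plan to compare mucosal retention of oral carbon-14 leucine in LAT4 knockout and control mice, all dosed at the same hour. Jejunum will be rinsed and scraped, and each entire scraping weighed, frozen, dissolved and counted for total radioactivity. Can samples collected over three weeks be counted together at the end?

Model answer. Daily rhythms in absorption might confound the comparison, but dosing time is fixed.

The samples will wait with active components still mixed, and such material can change, as white cells die in chilled cattle blood. This biases a result when the measurement requires the original form. A LAT4 blot does: scraping can leave the transporter too degraded to detect, probably through contact with digestive proteases, so blotting calls for washed villi released with cold EDTA.

Here, however, the measurement is total radioactivity in the entire scraping. Proteins may well be cleaved, but transport has already happened, and labelled carbon counts equally in a protein, a peptide or free leucine. No fraction is discarded. Scrape and freeze as planned, then count the samples together, treating each mouse as one replicate.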